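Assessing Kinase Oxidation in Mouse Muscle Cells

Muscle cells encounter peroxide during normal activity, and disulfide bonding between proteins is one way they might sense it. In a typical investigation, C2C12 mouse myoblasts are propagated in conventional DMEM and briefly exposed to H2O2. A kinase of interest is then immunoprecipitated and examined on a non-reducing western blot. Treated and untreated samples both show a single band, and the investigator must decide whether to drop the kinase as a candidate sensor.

The decision should wait until the kinase has been tested in cells grown with less glucose. Conventional myoblast medium contains 25 mM, several times the normal blood concentration. Glucose fuels NADPH production and thus disulfide reduction, which may erase complexes before they accumulate. For p53 in HEK293T cells, culture glucose can make the difference between almost no signal and a clear one. That evidence is narrow and the mechanism unproven, so myoblasts require their own comparison.

Maintain cells at 5.6 mM and 25 mM glucose, trying adaptation periods of one night and a few days, and apply peroxide without changing the concentration. Prior growth matters, so merely exposing high-glucose cells in saline should not be relied upon. Untreated cultures in each medium reveal background oxidation, while diamide, initially at 200 µM, tests detection.

Collect samples early. Incubate the monolayer in PBS with 100 mM N-ethylmaleimide for five minutes at 37°C, lyse with 100 mM iodoacetamide present, and immunoprecipitate. Discrete larger species that revert to monomer upon reduction indicate intermolecular disulfides. State the glucose level alongside either outcome.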